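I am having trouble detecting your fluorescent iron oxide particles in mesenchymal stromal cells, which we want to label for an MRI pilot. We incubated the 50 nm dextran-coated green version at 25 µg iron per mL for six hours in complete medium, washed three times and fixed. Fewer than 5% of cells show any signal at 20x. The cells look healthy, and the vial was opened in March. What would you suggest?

The likeliest cause is low uptake, because these cells take up plain dextran-coated particles poorly.

1. Stain your existing cells with Prussian blue, and image a drop of stock. Little iron suggests poor uptake, while blue cells point to a detection problem. If the stock is dim with the correct filters, or clumped, replace it.
2. To increase uptake, premix 50 µg iron/mL with 5 µg/mL protamine sulfate in serum-free medium. Incubate for 2 to 4 hours, then add serum and continue overnight. Wash with 10 U/mL heparin to remove surface particles.
3. If iron is present, image at 40x to 63x beside unlabeled cells, since green autofluorescence can hide weak signal.

If labeling stays low, try aminated particles. Before the pilot, confirm viability and scan labeled cells in agarose, as MRI contrast depends on iron content.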